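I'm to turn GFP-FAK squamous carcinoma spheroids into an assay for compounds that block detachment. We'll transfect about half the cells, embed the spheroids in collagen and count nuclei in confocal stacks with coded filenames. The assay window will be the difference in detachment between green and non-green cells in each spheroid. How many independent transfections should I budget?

Scorer bias is the obvious worry, but coded files take care of that. What bothers me is that my baseline lives inside the treated sample. A reference that is pushed the same way as the treatment subtracts real signal, and flips the sign if pushed harder. Artificial saliva, used to deliver extracts to oral cell monolayers, raises an inflammatory signal by itself, for unknown reasons, and can mask an extract's effect.

My blank would be cells sharing junctions, matrix and medium with FAK expressers. In these spheroids most escapers are non-green, possibly through a neighbour effect, though the evidence is largely qualitative and transgene loss isn't excluded. I could be sizing an assay in which FAK seems to prevent the detachment that transfection promotes.

So the replicate number must wait for a pilot with separate GFP-only spheroids, matched for size and transfection efficiency. For each transfection I'll calculate the fraction detached, test minus control, for all cells, green cells and non-green cells. The all-cell difference will be my window, and its variability between transfections will set the budget.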